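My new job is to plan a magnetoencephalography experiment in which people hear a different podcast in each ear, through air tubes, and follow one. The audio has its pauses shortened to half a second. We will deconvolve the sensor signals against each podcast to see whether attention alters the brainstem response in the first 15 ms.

Magnetic sensors see cortex well, and those pauses will evoke attention-dependent cortical offset and onset responses. Deconvolution can smear them across zero lag, imitating an early effect. I will therefore zero the sensor data during either podcast's silences over 490 ms, preserve timing, and estimate both responses from that same masked recording. Each passage must be both attended and ignored, since even one host's episodes can yield different responses. The evidence is slim and comes from EEG, so I will inspect negative lags with and without masking, comparing peaks only once baselines agree.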